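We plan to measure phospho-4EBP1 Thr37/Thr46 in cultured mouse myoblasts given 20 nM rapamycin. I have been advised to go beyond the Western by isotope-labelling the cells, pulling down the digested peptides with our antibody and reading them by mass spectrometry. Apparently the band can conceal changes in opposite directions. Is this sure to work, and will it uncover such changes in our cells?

It will resolve the forms, but they may not diverge. In gastric carcinoma cells, high-dose rapamycin increases singly phosphorylated Thr37/Thr46 and decreases the doubly phosphorylated form, and one antibody binds both. In myoblasts at 20 nM, treat that as a possibility and read the band as a sum.

Mix heavy-labelled treated and light vehicle lysates 1:1 by protein, digest, capture and run MALDI. The forms sit about 80 Da apart. Report each one's heavy/light ratio, and judge the response alongside blots for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and total proteins.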